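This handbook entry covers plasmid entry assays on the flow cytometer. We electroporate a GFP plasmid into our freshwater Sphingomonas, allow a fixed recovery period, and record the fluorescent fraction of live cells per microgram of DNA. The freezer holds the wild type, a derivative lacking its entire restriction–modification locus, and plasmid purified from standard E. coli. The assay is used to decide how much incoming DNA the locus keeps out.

1. Add a recipient with only the endonuclease inactivated. The full deletion also removes methylation, which can derepress a nuclease targeting methylated DNA. A cell stays dark whichever enzyme destroys its plasmid, so matching signals can hide two different barriers.

2. Purify the reporter from E. coli, the wild type and the full deletion, and run each preparation in all three recipients. This varies methylation while holding the sequence constant.

3. Divide the endonuclease-only signal by the wild-type signal for unprotected plasmid. This is fold restriction, because both recipients retain methylation. Calculate intervals on logs from independent cultures. Protected, wild-type-derived plasmid should give about one.

4. Compare sources within the full deletion. A strong preference for its own plasmid over wild-type-derived plasmid suggests methylation-dependent restriction.

5. Express the methyltransferase in that strain while growing competent cells, alongside an empty-vector control. Renewed repression should raise the signal from methylated plasmid and leave the strain's own plasmid unaffected.

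6. Report weak restriction only if step 3 gives a narrow interval around one with unprotected DNA. The original strain pair measures only the net change.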